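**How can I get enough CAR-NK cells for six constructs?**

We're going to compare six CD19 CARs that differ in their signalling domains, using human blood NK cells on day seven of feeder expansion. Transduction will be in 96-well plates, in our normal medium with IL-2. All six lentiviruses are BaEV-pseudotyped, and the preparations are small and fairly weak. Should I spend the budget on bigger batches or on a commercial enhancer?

Buy methylcellulose first. Thickening the medium to 3 centipoise lifts BaEV transduction of these cells about five- to eightfold, whereas fivefold more vector merely doubles it, give or take. Most commercial enhancers do less, and stacking them on top gains nothing. Viability and killing show no detectable change, which matters for your comparison.

Make 3% stock of the 56 kDa grade in IMDM and find its published percentage for 3 centipoise. Use 200 × that percentage / 3 µL per 200 µL total, without going thicker. Transduce all six constructs for 24 hours, wash, and measure CAR expression on day nine.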